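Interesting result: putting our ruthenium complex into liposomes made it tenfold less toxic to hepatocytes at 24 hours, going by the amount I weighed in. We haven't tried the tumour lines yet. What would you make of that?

My first suspicion is that the cells received less ruthenium. If you removed unencapsulated complex but calculated the dose from what you weighed in, an ordinary 10% encapsulation would explain the whole shift. I'd consider these in order:

1. Complex was lost during preparation, which can happen on extrusion membranes even without a cleanup step. Measure ruthenium in the final suspension by ICP-MS after acid digestion, or by UV-visible absorbance in methanol against standards containing empty liposomes. Then replot your existing curves against the measured dose.
2. Encapsulation delayed exposure. If the shift survives correction, compare at 24 and 72 hours, and measure release in complete medium at 37 °C. A gap that closes suggests slower delivery.
3. The liposomes really do spare hepatocytes. A persistent gap with lower cellular ruthenium would support that, although they might spare tumour cells equally, and liposomes tend to accumulate in the liver in vivo.

Next, run the tumour lines and hepatocytes together with free complex, loaded liposomes, empty liposomes, and empty liposomes plus free complex, all matched for measured ruthenium or lipid. Include cell-free wells, since ruthenium complexes can interfere with optical viability assays. The result to get excited about is a higher ratio of hepatocyte IC50 to tumour IC50 than the free complex gives.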